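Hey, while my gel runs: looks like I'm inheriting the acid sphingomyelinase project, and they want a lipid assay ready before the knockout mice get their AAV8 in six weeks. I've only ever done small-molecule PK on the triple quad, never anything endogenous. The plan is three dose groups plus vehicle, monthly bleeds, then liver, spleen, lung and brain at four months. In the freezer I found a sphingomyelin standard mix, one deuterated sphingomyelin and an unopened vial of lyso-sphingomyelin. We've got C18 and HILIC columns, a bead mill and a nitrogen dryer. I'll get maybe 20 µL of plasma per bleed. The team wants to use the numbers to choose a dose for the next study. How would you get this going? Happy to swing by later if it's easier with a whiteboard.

I'd build the assay around plasma lyso-sphingomyelin, with tissue sphingomyelin as the terminal readout. The lyso form rises markedly in knockouts, whereas plasma sphingomyelin mostly follows lipoproteins. Order isotope-labeled lyso-sphingomyelin today, because your deuterated sphingomyelin won't track it well. A C17 analog is the fallback.

Start with 5 to 10 µL of EDTA plasma and 100 µL of methanol containing about 5 nM internal standard. Spin, dry and reconstitute in starting mobile phase. Use HILIC with acetonitrile and water containing 10 mM ammonium formate and 0.1% formic acid, monitoring m/z 465.3 to 184.1 in positive mode. HILIC keeps sphingomyelins close to your single standard, while C18 is better if you need to resolve interfering species.

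The main change from PK is that you have no blank matrix. Calibrate in 4% fatty-acid-free BSA, initially from 1 to 2,000 nM, and check spike recovery and dilution parallelism in real plasma. Freeze single-use wild-type, knockout and mixed plasma QCs, aiming for precision within 15%.

For tissues, perfuse, bead-mill about 20 mg and extract with chloroform and methanol, adding both standards first. Run sphingomyelin as a separate, heavily diluted injection, since knockout tissue can saturate the detector. Record whole organ weights so you can also calculate total burden.

Spend two weeks on the method, two on validation and one on real knockout and wild-type samples, leaving one spare. Ask now for predose bleeds, a wild-type group and balanced sexes, because AAV8 transduces male mouse liver better. If the assay slips, plasma can wait at −80 °C.

I'd choose the lowest well-tolerated dose giving near-maximal clearance in spleen and lung, supported by enzyme activity. Plasma and liver may bottom out at every dose while lung still separates them, and you should expect little brain correction from systemic AAV8. Do swing by, and bring the group sizes so we can sketch the batches.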